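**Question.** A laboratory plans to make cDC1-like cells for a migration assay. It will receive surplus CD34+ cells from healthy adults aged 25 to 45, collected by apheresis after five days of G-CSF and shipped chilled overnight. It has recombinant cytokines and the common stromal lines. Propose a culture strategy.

**Model answer.** Adult blood raises the question of whether standard methods fit the source, since progenitors of different origins can need different support. Non-mobilized ones sometimes fail to multiply in cytokines and fare poorly on OP9 stroma, and can do much better plated directly on human marrow stromal cells with OP9-hDLL1. Reports conflict, so that needs checking whenever such blood is used.

Here, however, G-CSF has mobilized the donors' progenitors. The standard methods were developed for cord and mobilized blood, so the mismatch is absent. The laboratory should pre-expand the CD34+ cells in cytokines, differentiate them on OP9 mixed with OP9-hDLL1, and sort the cDC1-like population for the migration assay.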